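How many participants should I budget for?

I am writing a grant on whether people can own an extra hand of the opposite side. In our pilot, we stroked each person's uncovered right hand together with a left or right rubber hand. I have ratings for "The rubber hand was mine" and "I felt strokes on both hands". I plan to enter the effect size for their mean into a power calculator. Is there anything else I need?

Touch on both hands can stay strong with a wrong-sided rubber hand even as ownership falls, provided the real hand is visible. Averaging the two can therefore shrink your effect and more than double the apparent sample requirement.

Use the ownership item alone, both for budgeting and for the final test. Take each person's matching minus wrong-sided rating and calculate dz as the mean difference divided by its standard deviation. For 80% power at two-sided 0.05, recruit roughly 8/dz² + 2 people. Evidence for preserved touch is limited, so inspect that difference separately.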